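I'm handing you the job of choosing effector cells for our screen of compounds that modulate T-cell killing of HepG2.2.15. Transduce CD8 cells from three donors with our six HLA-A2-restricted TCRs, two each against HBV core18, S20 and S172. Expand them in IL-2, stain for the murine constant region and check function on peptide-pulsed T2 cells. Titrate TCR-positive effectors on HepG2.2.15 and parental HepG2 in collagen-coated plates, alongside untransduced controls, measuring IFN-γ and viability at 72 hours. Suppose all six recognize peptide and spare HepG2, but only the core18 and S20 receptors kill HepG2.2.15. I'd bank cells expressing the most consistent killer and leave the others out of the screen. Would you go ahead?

The result we need to think about is that both S172 receptors recognize pulsed T2 cells yet fail to kill HepG2.2.15. Pulsing loads HLA-A2 from outside, often at high density, whereas the hepatoma line must make, process and present the epitope itself. Poor processing, a sequence mismatch or insufficient receptor avidity could each explain the gap. We would need to distinguish them to make claims about S172 as a target, but here we only need effectors that kill this line, and every explanation leads to the same choice.

Could the killing by the other four be spurious? Donor cells might react to foreign HLA on the targets, and expansion in IL-2 can encourage nonspecific killing. The untransduced controls and spared parental HepG2 cover both possibilities. HepG2.2.15 might simply be more fragile over 72 hours, but its survival with the S172 cells argues against that, and IFN-γ gives us a separate check on recognition. Unequal transduction is handled by titrating on TCR-positive cells.

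We might also worry that a strong killer would saturate the assay and hide compound effects. However, we are selecting for consistency, and the titration already shows which effector ratios give partial killing. Testing three donors makes it less likely that we are choosing one lucky preparation. Using one receptor does tie the screen to one epitope, but that is a reasonable scope for a primary screen, and receptors that cannot kill at baseline would give us no window for detecting inhibition.

I would go ahead as planned, banking cells expressing the most consistent core18 or S20 receptor and leaving the others out. I am fairly confident that the unexplained S172 result poses little risk to that choice.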